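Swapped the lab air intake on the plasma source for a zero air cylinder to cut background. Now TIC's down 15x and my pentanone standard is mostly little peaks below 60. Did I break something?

Almost certainly not. Cylinder zero air is very dry, and the moisture in lab air was supplying the protonated water clusters that ionize pentanone gently. Without them, total signal can collapse and an ion at m/z 29, probably N₂H⁺, can take over. It still protonates pentanone, but releases enough energy to break it up, so the scan looks like MS/MS of 87. Some of the TIC drop is also just the background you wanted to remove.

Switch back to lab air for about ten minutes at the same settings. If m/z 87 returns, the source is fine, and you can work through these:

- Add moisture by passing some of the zero air through a clean glass bubbler of LC-MS grade water, aiming for 30 to 50% relative humidity overall. Put an empty trap after it to catch droplets, and add the standard downstream. Once it settles, a blank should show water clusters at 37 and 55. If 29, 30 and 32 dominate, humidify more of the flow.
- Check the flow, since a sealed cylinder line can starve or pressurize the source. Supply a little more than it draws and vent the excess through an open tee.
- If fragments linger, lower the plasma voltage slightly, then the cone voltage.

If lab air doesn't restore the signal, look for a fitting disturbed during the swap and confirm that the discharge is lit.

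Judge the result by signal to noise at 87, as the TIC may stay lower with cleaner air, and recalibrate afterwards. If a bubbler is a nuisance, lab air through activated charcoal removes much of the background and keeps useful moisture.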